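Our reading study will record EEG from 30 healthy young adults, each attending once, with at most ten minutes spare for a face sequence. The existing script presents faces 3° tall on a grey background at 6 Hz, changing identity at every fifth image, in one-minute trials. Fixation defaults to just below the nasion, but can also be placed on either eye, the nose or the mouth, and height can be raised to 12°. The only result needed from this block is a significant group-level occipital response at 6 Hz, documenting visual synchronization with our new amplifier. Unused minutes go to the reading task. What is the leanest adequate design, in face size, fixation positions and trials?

It helps to separate the two responses this script produces. Every image drives the visual system at 6 Hz, while the identity change at every fifth image produces a much smaller response at 1.2 Hz and its harmonics. Measuring that smaller response is what usually calls for repeated trials and careful choices of size and fixation. You need only the larger one.

Could a 3° face be too small? A bigger image would probably give more signal, but central vision occupies a large share of the occipital cortex, and a small face viewed directly stimulates it well. Moving fixation to an eye or the mouth could alter the amplitude or scalp pattern somewhat. You are not comparing those things, though, and the default already puts plenty of contrast at the centre of gaze.

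Next, consider whether one minute is enough. It contains 360 cycles and gives frequency bins about 0.017 Hz wide. The response collects in one bin while background activity spreads over many, so you can compare the amplitude at 6 Hz with its neighbours. Blinks and spontaneous theta or alpha rhythms are too irregular to imitate such a narrow peak. Because you take each person's amplitude before combining people, differences in phase cannot cancel the group response.

Finally, a single visit makes a spare trial tempting. That would matter if everyone needed an individually significant result, but a group of 30 can absorb a few weak or spoiled recordings. Even with 25 usable participants, a mean effect of about 0.6 standard deviations gives roughly 80% power, and this response should be well above that.

Run one 60-second trial per participant, with the existing 3° faces and default fixation just below the nasion. I am very confident this will give a significant group occipital response at 6 Hz. Give the remaining nine minutes or so to reading.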